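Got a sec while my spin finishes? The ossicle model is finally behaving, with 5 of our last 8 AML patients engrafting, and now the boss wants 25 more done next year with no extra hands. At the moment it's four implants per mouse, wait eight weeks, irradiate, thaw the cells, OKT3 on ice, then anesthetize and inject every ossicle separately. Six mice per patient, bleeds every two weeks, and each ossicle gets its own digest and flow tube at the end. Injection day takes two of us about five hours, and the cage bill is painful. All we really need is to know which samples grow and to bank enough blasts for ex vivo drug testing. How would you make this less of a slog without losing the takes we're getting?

I'd keep the four implants, eight-week wait and OKT3, but inject by tail vein. It takes minutes, and AML can colonize established ossicles from blood, even without irradiation. OKT3 may also control T cells better this way, reducing GVHD with weak engrafters. Results vary between labs, so first compare routes, with and without irradiation, on two or three known takes, including your weakest.

Drop to three mice per patient to halve the cages. Check first that three from each previous patient would have caught the takes and yielded enough blasts.

Replace fortnightly bleeds with one ossicle aspirate at about 10 to 12 weeks, since blood can miss local growth. Give negatives until week 20 to 30, with routine welfare checks.

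At harvest, pool each mouse's ossicles into one digest and flow tube, including CD3, and bank spleen and marrow if involved. Batch implants so you can inject several patients per session.

Alongside the next few patients, try tail vein injection into plain NSGS mice. Samples that grow there can skip ossicles for expansion.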